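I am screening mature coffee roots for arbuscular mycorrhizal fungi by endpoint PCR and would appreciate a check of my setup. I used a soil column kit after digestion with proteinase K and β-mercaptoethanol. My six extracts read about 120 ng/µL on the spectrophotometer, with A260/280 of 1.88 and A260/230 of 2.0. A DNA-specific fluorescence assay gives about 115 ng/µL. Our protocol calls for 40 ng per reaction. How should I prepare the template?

The usual approach is to check the ratios and dilute from the absorbance reading. Its flaw appears when root phenolics contribute absorbance, inflating the concentration and making amplifiable kit extracts look unusable. In that case, a trial PCR should decide what to keep.

Your fluorescence value agrees with your absorbance value, so that interference is negligible and the usual calculation holds. Mix 10 µL of extract with 50 µL of water to give 20 ng/µL. Add 2 µL per reaction, and run your normal positive and no-template controls.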